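Parasite growth assays are meant to tell us which vaccine raises the more potent antibodies. Retest stored rabbit sera and you can recover roughly their original potency. Give new rabbits the identical vaccine, though, and potency may differ severalfold. Nobody knows why, but an archived comparator can thus make an equally good vaccine look worse.

The general point is that a repeat tests only what it changes. Retesting never changed the rabbits, so its consistency said nothing about that source of variation.

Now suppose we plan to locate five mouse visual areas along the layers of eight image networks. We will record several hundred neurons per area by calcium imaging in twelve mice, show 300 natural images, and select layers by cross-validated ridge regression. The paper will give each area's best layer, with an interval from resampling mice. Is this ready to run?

We do change the animals, but we never change the metric, so regression is our single batch of rabbits. It can reweight a layer until features absent from the brain hardly matter. Representational similarity analysis offers no such freedom. If that difference matters here, our intervals will be too narrow, and we will pin areas to layers that another reasonable analysis would reject.

In human auditory fMRI, assignments that replicate beautifully across listeners do shift substantially between these metrics. For mice we should suspect it and find out, and where the vaccine study needs concurrent animals, we need a second analysis. Assign layers both ways. Correlate relative depths between two sets of six mice under each metric, then between metrics. A large drop would indicate metric dependence. Commit now to claiming only what survives both, even if that is just which areas lie deeper.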